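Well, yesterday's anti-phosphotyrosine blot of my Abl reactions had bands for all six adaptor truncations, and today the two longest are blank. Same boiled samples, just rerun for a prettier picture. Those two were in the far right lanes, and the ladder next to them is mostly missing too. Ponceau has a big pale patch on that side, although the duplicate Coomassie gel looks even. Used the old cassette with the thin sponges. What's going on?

The transfer failed on that side, most likely because the thin sponges didn't press the gel and membrane together. The missing ladder and pale Ponceau patch show that protein never reached the membrane there, while the even Coomassie gel says your samples are fine. Yesterday's result stands.

The shape of the patch helps separate the causes:

1. A broad area fading toward the edge means poor compression. Use a newer cassette and fresh sponges, or add a sheet or two of thick blotting paper on each side until it closes snugly.
2. A rounded patch with sharp edges means trapped air. Assemble the sandwich under buffer and roll out each layer.
3. An area that stayed white and opaque when wetted suggests dry membrane. For PVDF, wet it fully in methanol, equilibrate it in transfer buffer and keep it wet.

If you still have the transferred gel, stain it, since protein left in those lanes confirms the fault. Reprobing this membrane won't help.

Rerun the same samples with a ladder on both sides and the two longest truncations nearer the middle. Make sure buffer covers the whole sandwich, keep yesterday's transfer settings, and check the Ponceau before spending any antibody. If the patch returns with a good cassette, borrow another tank and inspect your electrode wire.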